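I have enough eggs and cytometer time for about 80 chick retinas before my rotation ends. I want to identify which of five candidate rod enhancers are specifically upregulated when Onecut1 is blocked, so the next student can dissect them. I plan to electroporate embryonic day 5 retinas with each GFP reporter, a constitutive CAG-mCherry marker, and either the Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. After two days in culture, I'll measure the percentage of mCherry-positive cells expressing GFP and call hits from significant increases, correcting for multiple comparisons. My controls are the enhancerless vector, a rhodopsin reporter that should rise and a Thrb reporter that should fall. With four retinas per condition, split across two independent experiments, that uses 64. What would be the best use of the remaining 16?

Your readout counts cells that cross a GFP threshold, so anything that makes active reporters generally brighter could look like enhancer activation. Blocking Onecut1 is expected to change cell fate, and it might also change how long cells keep dividing and diluting their plasmids. That matters because you want to hand over enhancers that respond specifically.

Several other worries are already covered. Gating on mCherry handles much of the variation in electroporation, and the Engrailed domain alone controls for expressing that domain. Rhodopsin rising and Thrb falling would show that the perturbation worked. Four retinas per condition is modest, but spreading 16 more across the five candidates adds only one or two to each group, and would sharpen a general increase just as much as a specific one.

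Now think about whether your controls would reveal that general increase. The enhancerless vector may sit so far below threshold that doubling its output changes almost nothing. Rhodopsin is supposed to rise, so it cannot distinguish the explanations. Thrb seems more reassuring, but it is a target of Onecut1, and direct repression by the fusion could easily outweigh a general boost. CAG-mCherry is strong and defines your denominator, so it is a poor stand-in for a modest enhancer near the detection limit. You are missing a reporter that is active, has room to rise and has no reason to respond.

I would spend the 16 on two such enhancers, each tested with both Engrailed constructs in four retinas, split across the same two experiments. Choose ones with no expected connection to photoreceptor fate or Onecut1, in the same GFP backbone, with baseline activity that is measurable but well short of saturation. Having two protects you against one turning out to be regulated.

Then call a candidate specific when its increase exceeds theirs in a direct comparison. If they stay flat, your hits become much more convincing, and if they rise too, you will have spared the next student a misleading project. I am not sure a general increase will occur, but I am fairly confident this is the most useful thing those retinas can tell you.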